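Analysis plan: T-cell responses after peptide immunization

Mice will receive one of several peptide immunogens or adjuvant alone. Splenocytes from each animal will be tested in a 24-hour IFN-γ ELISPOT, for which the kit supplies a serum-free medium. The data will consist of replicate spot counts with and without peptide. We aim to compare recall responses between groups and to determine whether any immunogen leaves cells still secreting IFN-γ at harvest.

Wells without peptide cannot be assumed to be unstimulated. Proprietary serum-free media may contain albumin or other proteins, and one immunogen may prime cells that react to an ingredient. The resulting spots resemble activation in vivo and can be confined to one group, or part of one. Clean adjuvant controls therefore cannot validate the medium, and we will test it directly.

1. Prepare base RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard sodium pyruvate and penicillin-streptomycin. Omit serum, albumin and serum substitutes. This supports splenocyte recall for up to 24 hours, but longer cultures would need separate validation.
2. Divide every animal's cells, in all groups, between kit medium and RPMI. Use the assigned medium for resuspension, peptide dilution and filling wells.
3. In each medium, plate 400,000 cells per well with no peptide, irrelevant peptide or matching peptide, using peptides at 20 µg/mL. Include a positive control.
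4. Freeze the remainder. Any retest will include both media, so that thawing cannot account for a difference.
5. For each animal and medium, report background and specific response, defined as matching-peptide spots minus no-peptide spots.

If background is high in kit medium but collapses in RPMI while the specific response survives, we will call it medium-dependent and use RPMI for every group. If both collapse, we will examine viability and the positive control. Background in both media will make activation in vivo more plausible without establishing it.

Subtraction will not replace this comparison. Cells responding to both medium and peptide would be subtracted away, understating recall, and no general correction factor exists. Evidence for the artifact is limited and no responsible ingredient is known, so our paired wells will decide whether this kit's medium is acceptable. We will draw no conclusion about the cells' state at harvest before then.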